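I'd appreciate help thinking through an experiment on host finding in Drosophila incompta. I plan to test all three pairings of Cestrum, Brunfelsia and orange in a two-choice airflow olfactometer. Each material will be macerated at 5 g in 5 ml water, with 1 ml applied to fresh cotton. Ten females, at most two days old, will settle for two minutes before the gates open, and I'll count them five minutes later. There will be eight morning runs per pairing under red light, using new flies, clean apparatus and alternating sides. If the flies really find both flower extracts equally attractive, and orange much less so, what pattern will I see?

From a female's point of view, the run begins with an abrupt transfer into a dim, unfamiliar chamber. She will probably run about or freeze briefly, then groom and explore. Two minutes is short, but ordinary handling startle fades quickly, and she has five more minutes in which to choose. Lingering disturbance would mainly leave some flies at the start, and it would have to stop most of them to hide a strong preference. Anaesthesia just before loading could do that, but nothing in your plan requires it.

When the gates open, she needs two distinguishable odour streams and the freedom to walk towards either. Mixed or unequal airflow could flatten the preference or favour one arm. However, the streams would have to mix almost completely to conceal a large difference, which is unlikely in a normally working olfactometer. Alternating sides balances a fixed bias, cleaning removes earlier scents, and a millilitre of extract on fresh cotton should keep releasing odour well beyond seven minutes. Red light leaves her few visual cues, but she can still follow odour and airflow on foot, and five minutes is ample for that. Your two orange pairings also check the apparatus, since a device that prevented choice would give even splits in those as well.

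I would therefore expect a roughly even split between Cestrum and Brunfelsia, a clear majority for Cestrum over orange, and a similar majority for Brunfelsia over orange. Individual runs of ten will be uneven, so a 7:3 split between the flowers would be unremarkable, but it should favour neither consistently across the eight runs. Record non-choosers separately, since plenty of flies entering both flower arms shows that the tie reflects active choices. That overall pattern would support similar attraction to the two flower extracts, and the design can stand as it is.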